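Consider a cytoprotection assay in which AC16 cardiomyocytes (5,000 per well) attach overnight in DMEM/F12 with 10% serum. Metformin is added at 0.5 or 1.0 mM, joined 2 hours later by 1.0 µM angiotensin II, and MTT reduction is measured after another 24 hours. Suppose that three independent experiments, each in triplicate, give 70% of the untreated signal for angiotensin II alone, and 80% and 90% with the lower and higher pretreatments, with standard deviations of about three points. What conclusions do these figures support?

Your angiotensin II treatment lowers the signal by 30 points, and metformin recovers about one third and two thirds of that loss. Both steps are large beside standard deviations of three points.

I did consider whether metformin itself could distort the comparison, since it can inhibit complex I and alter the redox metabolism behind MTT reduction. Injury would lower the signal, however, and so would tend to hide protection. To create the whole apparent rescue, metformin would need to raise the signal independently by about 14% at 0.5 mM and 29% at 1.0 mM. These doses are generally tolerated for a day in glucose-rich medium with serum, and such a large increase is unlikely. Metformin-only wells would quantify any smaller contribution.

Your figures support a concentration-dependent protective effect of metformin pretreatment against the angiotensin II-induced fall in MTT reduction in AC16 cells, with partial preservation at both doses. I would describe this as preserved metabolic viability. Because MTT reflects both cell number and activity per cell, the figures do not specify how much comes from reduced death, sustained proliferation or maintained metabolism, and they do not identify the pathway responsible.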